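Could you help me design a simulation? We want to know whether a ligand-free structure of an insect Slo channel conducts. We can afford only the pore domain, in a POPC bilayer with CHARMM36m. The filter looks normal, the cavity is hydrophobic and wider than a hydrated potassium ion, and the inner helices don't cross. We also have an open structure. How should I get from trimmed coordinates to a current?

Your main decision is how much freedom to give a fragment once its supports are cut away. It's tempting to pin it to the experimental shape, but that also suppresses any small motion that controls its function. Water in a greasy space is especially sensitive, as a slight change in the walls can tip it from filling the space to leaving it.

Calcium-free BK dries in this way when its inner helices move together. I can only suspect the same of your relative, but if it does, a pinned model would stay wet and you'd wrongly call it open.

So keep backbone restraints out of production, where they can make a closed channel look open even with free side chains. For both structures, minimize and equilibrate for about 50 ns with the backbone restrained at 1000 kJ/mol/nm². Release everything for at least 200 ns without voltage, until cavity water and helix separations level off. Any compaction should be small, repeatable and missing from the open structure, with the tetramer intact and no lipids in the cavity. Then run five to ten unrestrained 1 µs replicas at 300 mV in 1 M KCl. If your channel shuts by drying, hydration and current should both lie well below the control's.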